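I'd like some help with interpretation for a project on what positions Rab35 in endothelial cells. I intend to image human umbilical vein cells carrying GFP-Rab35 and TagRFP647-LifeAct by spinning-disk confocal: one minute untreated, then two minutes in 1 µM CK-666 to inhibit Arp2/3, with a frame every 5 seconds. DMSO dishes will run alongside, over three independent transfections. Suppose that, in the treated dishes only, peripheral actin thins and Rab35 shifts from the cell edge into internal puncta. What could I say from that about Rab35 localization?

If my conclusion proved wrong despite clean DMSO dishes, I would look for something CK-666 does that vehicle cannot reveal. One candidate is a general disturbance of membrane compartments, with Rab35 merely carried along. Arp2/3 does work on endosomes, but wholesale Rab redistribution would have to develop within two minutes at only 1 µM, well below the tens of micromolar commonly used. That seems unlikely, especially when the observed change coincides with local actin thinning. The low dose would make me question a negative result, but here LifeAct shows that the drug acted.

The other candidate is geometry. Ruffles stack membrane at the edge, so their collapse can dim any membrane protein there, and a retracting edge can leave the focal plane. This could plausibly contribute to the dimming, but it would not readily explain puncta gaining Rab35. I would follow the moving edge in the existing movies and check that the puncta really brighten or newly appear. Bleaching and imaging stress should affect the DMSO dishes too.

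I could therefore say that keeping GFP-Rab35 at the endothelial cell periphery depends on Arp2/3 activity, most likely through branched actin, and that inhibition rapidly shifts it to internal puncta. I could not yet say that Rab35 binds actin, that the puncta are a particular compartment, or that Rab35 alone behaves this way. A plasma membrane marker and another Rab would test that further claim of selectivity, but the basic reading stands.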